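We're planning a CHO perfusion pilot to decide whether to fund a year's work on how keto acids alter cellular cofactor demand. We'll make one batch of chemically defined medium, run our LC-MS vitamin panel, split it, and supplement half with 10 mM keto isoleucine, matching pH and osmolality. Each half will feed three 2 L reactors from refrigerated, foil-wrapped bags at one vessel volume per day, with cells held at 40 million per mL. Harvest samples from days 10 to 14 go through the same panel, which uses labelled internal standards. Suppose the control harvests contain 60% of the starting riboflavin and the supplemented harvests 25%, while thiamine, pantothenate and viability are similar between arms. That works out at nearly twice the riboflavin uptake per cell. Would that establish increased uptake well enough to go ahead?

The arithmetic holds: 75% disappearance against 40% is about 1.9 times as much, at equal cell density and perfusion rate. But I'm measuring what is missing from the liquid, and calling that uptake requires other losses to be small.

Could the keto acid distort the assay? Labelled internal standards should correct ion suppression, so I can let that go. Matched pH and osmolality, with similar viability, argue against general stress. Similar thiamine and pantothenate also make a dilution error or a broad difference in consumption unlikely.

Those vitamins can't vouch for riboflavin's chemical stability, though. Riboflavin is a photosensitiser, and excited flavins can react with keto acids, so the supplement could change how quickly it is destroyed while leaving the other two largely alone. Refrigeration and foil make that much less likely in the bags. They don't protect the tubing, the warm reactor or the collected harvest, and I haven't been told those are dark. The medium spends about a day in the reactor on average, with keto isoleucine in roughly ten-thousandfold excess if I assume micromolar riboflavin.

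Would the design reveal such a loss? The only starting measurement comes before the split, so everything that happens after supplementation, including storage, gets credited to the cells. All three reactors in an arm would share that error and could agree beautifully. I can't say degradation will occur, but it could produce this very pattern, and increased cellular demand is exactly what the year's funding would depend on.

Separating the explanations is cheap. If both media retain their riboflavin without cells, a cellular explanation becomes credible. If the supplemented medium loses more on its own, only the difference remaining after correction supports the project.

I'm confident the harvest result alone would not establish increased uptake. I would hold the funding decision until both media have been through a cell-free control with the same storage time, tubing, reactor temperature, aeration, lighting and harvest handling, with riboflavin measured at the inlet and in the harvest.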